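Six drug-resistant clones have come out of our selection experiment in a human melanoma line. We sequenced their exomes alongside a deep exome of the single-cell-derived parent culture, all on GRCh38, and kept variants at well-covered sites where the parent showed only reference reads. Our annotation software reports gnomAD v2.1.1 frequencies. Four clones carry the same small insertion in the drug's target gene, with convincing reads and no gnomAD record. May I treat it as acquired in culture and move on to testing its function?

Yes, go ahead. Absence from gnomAD misleads when the database stands in for an unsequenced genetic background, since an older release may omit common inherited alleles. You sequenced that background directly. Any polymorphism passed down from the original donor would be present in the parent culture, which has good coverage and only reference reads at this site. Adding newer population resources would not change that reasoning. Confirm the insertion by Sanger sequencing, introduce it into the parent line, and compare dose-response curves to see whether it causes resistance.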